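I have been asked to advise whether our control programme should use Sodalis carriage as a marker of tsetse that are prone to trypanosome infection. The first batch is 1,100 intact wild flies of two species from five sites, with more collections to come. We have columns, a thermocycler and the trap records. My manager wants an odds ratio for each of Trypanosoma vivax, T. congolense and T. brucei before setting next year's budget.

Trypanosome DNA from a meal reportedly survives up to eight days in the abdomen and just 24 hours in the head. My odds ratios need an outcome that reflects infection, and whole flies would mix that with recent diet.

The fraction positive from residue is roughly q × w / f, where q is the small share of meals containing parasites, w is the detection window and f is the feeding interval. Supposing q is 3% and f is three days, I get up to 8% of abdomens against 1% of heads. That could obscure a real association, so tissue choice comes first.

Will heads cover everything? With the proboscis they include foregut and salivary ducts, and yield all three trypanosomes plus Sodalis. Even T. brucei can reach several percent, well above usual gland dissection rates.

1. I will have new catches put straight into 95% ethanol, and will score wing fray for age on every fly.
2. I will remove each head and proboscis with a fresh blade and keep the body separately.
3. I will freeze the tube in liquid nitrogen, crush the head, column-purify the DNA and elute in about 60 µL.
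4. I will run ITS1 PCR for trypanosomes and target the chromosomal haemolysin gene for Sodalis, checking apparent Sodalis absence by qPCR.
5. I will verify negatives with a tsetse PCR and sequence representative positives. Because the clearance times are preliminary, I will also test some paired abdomens, where extra positives could be residue or immature infections.
6. I will fit one logistic regression per trypanosome species on Sodalis status, sex, age and a combined site-and-fly-species factor, since pooling populations can manufacture associations. Interactions must wait until positives are plentiful.

My advice will describe head positivity as a proxy whose sensitivity against dissection is unknown. It can reflect the past day's meal, misses midgut-only infections and does not establish transmissibility.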